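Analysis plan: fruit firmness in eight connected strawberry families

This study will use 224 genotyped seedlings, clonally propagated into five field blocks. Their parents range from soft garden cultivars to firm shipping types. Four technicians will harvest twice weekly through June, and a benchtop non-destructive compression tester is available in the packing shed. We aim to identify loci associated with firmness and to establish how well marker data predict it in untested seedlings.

Firmness data arise when a berry's skin and flesh resist a load. The tester returns one value for the whole fruit, which may also reflect size and turgor. Because a locus can affect skin and flesh in the same or opposite directions, separate hand scores can reveal genetic differences that this value misses. Skin score and flesh score will therefore be our primary traits.

1. The technicians will train together on two nine-point scales. A thumb rub will rate skin from very fragile to very strong, and a gentle squeeze will rate flesh from very soft to very firm.

2. Three ripe primary or secondary berries per plot will be assessed on picking day. Compression, the secondary trait, will be measured before handling softens them. Every berry's record will include both scores, assessor and date.

3. Each trait will be fitted separately as score = genotype + picking date + assessor + error, with genotype fixed and date and assessor random. Likelihood ratio tests will assess those random terms and block, whose effect date may absorb. Adjusted genotype means, weighted by replication, will enter mapping and prediction. Plot will replace genotype when plot values are needed.

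4. We will calculate H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is replicate number. Predictive ability will be the correlation between genomic predictions and held-out means over 100 random 80:20 splits.

5. Hand scoring will end only if compression performs at least as well on both criteria. Correlation between the methods will not justify ending it.

6. If many loci contribute, we will recommend genomic prediction over single-marker selection.

The advantage of hand scoring has not been established across sites, seasons or instruments, and its cause is untested. Step 4 will show whether it holds in these families.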